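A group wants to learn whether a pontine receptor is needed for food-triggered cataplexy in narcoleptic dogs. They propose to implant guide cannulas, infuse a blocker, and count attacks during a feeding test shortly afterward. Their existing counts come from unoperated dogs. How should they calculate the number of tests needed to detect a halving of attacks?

The planning counts come from dogs with neither an implant nor an infusion, while every drug test will involve both. In narcoleptic mice, pontine cannulation plus vehicle can nearly abolish arrests, whereas intraperitoneal saline leaves them frequent. The mechanism is unknown, and for dogs this is a possibility to check.

Let v be the mean attacks per vehicle test. Across n tests per treatment, a halving gives expected totals of nv and nv/2. Their difference is nv/2, and its standard deviation under simple Poisson counting is √(1.5nv).

For 80% power at a two-sided 5% level, the difference must be about 2.8 standard deviations. Solving gives n ≈ 47/v. Treat that as optimistic, since responses vary and repeat tests in one dog are not independent.

As v approaches zero, n soars, so substituting the unoperated mean could badly understate the work. Measure v in a few dogs first, recording before surgery, after recovery and after vehicle. If attacks remain frequent and stable, plan a within-dog comparison from v. If they stay scarce, test suppression by another route.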